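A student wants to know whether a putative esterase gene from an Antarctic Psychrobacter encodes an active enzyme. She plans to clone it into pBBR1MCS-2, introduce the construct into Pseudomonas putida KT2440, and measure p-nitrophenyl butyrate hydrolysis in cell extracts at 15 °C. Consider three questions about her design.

1. When would this backbone need a preliminary host test?

It needs one when Psychrobacter is the recipient. It fails to establish in some strains, on anecdotal evidence, yet works in D2. Because outcomes differ between labs, one checks the empty vector in one's own strain.

2. Does that concern apply here?

No. Psychrobacter only supplies the gene. The plasmid must replicate in P. putida, where it is routinely used.

3. How should she proceed?

She should clone into pBBR1MCS-2 as planned, select with kanamycin, and compare activity against an empty-vector extract.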